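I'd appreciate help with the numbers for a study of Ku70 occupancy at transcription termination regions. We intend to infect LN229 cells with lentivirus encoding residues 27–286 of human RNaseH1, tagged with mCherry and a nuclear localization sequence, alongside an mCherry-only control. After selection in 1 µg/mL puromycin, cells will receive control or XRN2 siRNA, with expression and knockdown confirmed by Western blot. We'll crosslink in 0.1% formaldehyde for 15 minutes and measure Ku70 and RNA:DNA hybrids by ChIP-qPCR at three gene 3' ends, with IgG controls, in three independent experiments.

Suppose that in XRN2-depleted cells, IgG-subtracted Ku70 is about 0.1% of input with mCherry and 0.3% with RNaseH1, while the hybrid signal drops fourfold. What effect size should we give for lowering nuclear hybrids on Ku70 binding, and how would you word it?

Let's start with the arithmetic. We go from 0.1% to 0.3% of input, which is threefold, or roughly 1.6 qPCR cycles. If we use chromatin from about a million cells per pull-down, we start with a few million copies of each locus and recover a few thousand versus roughly ten thousand. We are well above the detection limit and far from exhausting the target.

Could the enzyme be acting in mitochondria instead? Native RNaseH1 gets there through its N-terminal targeting sequence, but starting at residue 27 removes that sequence, and we have added a nuclear localization signal. A mitochondrial explanation would need substantial import without the targeting signal, followed by a nuclear effect big enough to triple Ku70 binding. Against that, we have a direct fourfold fall in hybrids at the very loci we are measuring, so we can set it aside.

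Could Ku be loading onto ends made during shearing? We have roughly a million Ku molecules per cell against tens of millions of new ends, and 0.1% formaldehyde is a light fixation, so some loading is possible if Ku stays folded. IgG would not reveal it. However, both arms get the same fixation and shearing, and we have little reason to expect three times as much loading in one. A shared background would shrink the ratio: if 0.05% of each signal were artefact, the true change would be fivefold. That argues against quoting absolute occupancy, but it doesn't account for the increase.

We should therefore report about threefold, an increase of 0.2 percentage points of input, with each locus's confidence interval from the three experiments. We could write: "In XRN2-depleted LN229 cells, nuclear RNaseH1 expression reduced RNA:DNA hybrid signal by about 75% and increased Ku70 ChIP signal about threefold relative to mCherry (from 0.1% to 0.3% of input, IgG-subtracted) at the 3' ends tested, consistent with hybrids limiting Ku70 binding."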